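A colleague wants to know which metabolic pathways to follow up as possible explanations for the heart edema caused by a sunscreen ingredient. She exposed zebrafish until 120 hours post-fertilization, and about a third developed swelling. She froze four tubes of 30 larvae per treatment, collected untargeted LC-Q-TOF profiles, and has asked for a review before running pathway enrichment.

Enrichment cannot isolate edema pathways here, because every treated tube blends swollen larvae with normal-looking ones that may resemble controls. That blending may buy nothing, since on a sensitive Q-TOF one larva can yield as many quality-filtered features as ten.

Repeat with 8–12 individually scored larvae per condition, each extracted separately in 500 µL of 80% isopropanol. Reserve pools for quality control. Results vary between laboratories, so first compare filtered counts from one, two and ten larvae. Then run enrichment on swollen versus normal-looking exposed animals, treating hits as associations.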